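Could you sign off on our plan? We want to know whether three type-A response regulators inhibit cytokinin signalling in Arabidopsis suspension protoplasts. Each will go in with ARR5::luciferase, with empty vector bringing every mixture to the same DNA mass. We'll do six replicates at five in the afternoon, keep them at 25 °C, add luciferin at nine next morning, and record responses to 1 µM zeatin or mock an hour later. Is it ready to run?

People usually ask whether extra plasmid will depress expression by itself, but your equal DNA loads take care of that. I would question the long gap between switching on a detector and giving it something to detect. When a detector's output lingers, whatever it produces while idle becomes the floor against which the real event must be seen.

Your gap is sixteen hours. By then these protoplasts glow more at rest and show far less induction, probably because of luciferase made during the night. The cells still respond at the transcript level, but the light reports it poorly, and you shouldn't count on the hour in luciferin to repair that. With so little induction in the controls, all three regulators could appear ineffective whatever they really do.

So it needs two changes. Transfect in the morning, add 200 µM luciferin and start recording six hours later, then treat at hour seven and let the reader run for another ten hours.

Also co-express a B-type regulator, since even on that schedule the reporter alone gives a rise easily lost in noise. Use 1 µg ARR2 plasmid with 3 µg reporter per 200,000 cells, which enlarges the hormone-specific signal roughly seven- to thirtyfold. Take that signal as the zeatin area minus the mock area, confirm that co-expressed ARR22 blocks it, and be sure to test your three proteins without ARR2 as well, because type-A regulators can block the small native response yet fail to block the one driven by excess ARR2.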